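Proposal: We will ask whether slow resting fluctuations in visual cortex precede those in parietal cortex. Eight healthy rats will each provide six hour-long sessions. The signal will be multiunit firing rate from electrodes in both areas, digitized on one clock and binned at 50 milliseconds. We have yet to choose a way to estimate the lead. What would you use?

Review: Drift between recording systems would be the usual worry, but you have a single clock.

Ordering regions by slow fluctuations can mislead when each is observed through a response with its own delay. In resting BOLD, lags most likely reflect local vascular response timing more than traveling blood. They can arise from a synchronous trigger and persist within networks after global regression. Labs differ on this, so BOLD users should check it in their data.

That problem requires a vascular step between the neurons and the measurement. Your electrodes register spikes directly, so there is no hemodynamic delay to correct.

Use ordinary cross-correlation. Filter both rate series identically, find the shift with the highest correlation, and assess the peak against a null that preserves autocorrelation. Average the sessions within each rat, test the lag across rats, and report it as a difference in neural timing.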